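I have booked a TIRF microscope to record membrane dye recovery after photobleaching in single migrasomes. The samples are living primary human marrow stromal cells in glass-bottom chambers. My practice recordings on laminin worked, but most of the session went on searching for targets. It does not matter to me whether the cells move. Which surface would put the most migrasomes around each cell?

Coat your chambers with poly-L-lysine at 5 µg/cm², seed thinly and record at about 24 hours. Search right around cells that have stayed in place, because a retracting edge is enough to generate fibres and migrasomes. Picking a matrix for integrin binding or motility misses that route. You will probably find more targets than on laminin, fibronectin or collagen IV, perhaps because the fibres are held down more securely. The evidence is slim, so before your booking, count migrasomes per cell beside laminin and fibronectin chambers.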